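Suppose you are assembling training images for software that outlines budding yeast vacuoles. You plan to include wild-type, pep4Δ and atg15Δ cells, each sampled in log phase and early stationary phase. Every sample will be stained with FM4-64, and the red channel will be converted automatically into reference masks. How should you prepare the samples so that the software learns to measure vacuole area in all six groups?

FM4-64 enters at the plasma membrane and outlines the vacuole only after travelling there, a journey reported to take much longer in early stationary phase than in log phase.

**1. Why would one staining schedule give misleading masks?**

A half-hour chase suits growing cells, but in older cultures it risks capturing dye outside the vacuole. Genotype matters too. In at least one S. cerevisiae background, early stationary pep4Δ and atg15Δ cells trail wild type, and many retain surface and punctate signal 3 h after washout. Masks made from those cells would teach the software to call cell outlines and puncta vacuoles.

**2. How should the six groups be stained and checked?**

Begin with a 5 min pulse of 2 µM dye, then wash. Chase log-phase samples for 0.5 h and early stationary samples for 3 h. For the older cultures, consider using their own cell-free spent medium throughout to avoid refeeding, and confirm that 3 h is enough in it.

The most important step comes before making any masks. At 3 h, examine each mutant beside wild type of equal culture age, counting cells with clean rims and cells with surface or punctate dye. Keep that chase wherever nearly all cells label cleanly.

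**3. What if many cells in one strain fail the check?**

Try 5 h, adopting it only if the counts improve. It may not help, because nobody knows whether lagging cells are slow, stalled or dying. If you adopt it, pulse that strain 2 h earlier so that culture ages match at imaging. Where labelling remains incomplete, test viability and record the affected fraction with the dataset.

Generate automatic masks from the groups that label cleanly. For the others, draw the reference outlines from transmitted light or a validated independent vacuole marker.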